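A hydroponic nutrient budget is meant to tell you what the plants took up, using what vanished from the tank. I read that this fails for manganese, much of which goes elsewhere, perhaps into precipitates. Measuring the solution more precisely wouldn't help. One has to analyse leaves and roots.

Plate counts of waterborne mycobacteria have a similar weakness. Other microbes survive the disinfectant meant to remove them and get counted too, especially in stagnant water, so colonies must be identified sample by sample. Both figures cover more than their labels say, and both need a measurement specific to the target.

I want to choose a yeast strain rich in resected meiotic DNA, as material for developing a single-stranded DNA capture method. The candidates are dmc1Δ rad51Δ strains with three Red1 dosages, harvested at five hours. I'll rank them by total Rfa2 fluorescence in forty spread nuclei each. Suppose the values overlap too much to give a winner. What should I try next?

More nuclei would tighten the means, but that is like measuring the tank more precisely. My total has its own uninvited colonies: large RPA clumps in DAPI-poor areas, which appear even in rad50S cells, where breaks stay unresected. They turn up more often with less Red1, so I would be liable to overrate the yield of the lowest-dose strain.

Whole-nucleus Rfa2 can't safely make this choice. I'll add rad50S counterparts, define clumps from those images by size and low DAPI, and record them separately from chromosomal foci and tracks in 100 or more nuclei per strain. As with the colonies, each strain needs its own correction. Since that masking is unvalidated, I'll choose by hotspot Southern blot, assessing both tract length and break levels.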